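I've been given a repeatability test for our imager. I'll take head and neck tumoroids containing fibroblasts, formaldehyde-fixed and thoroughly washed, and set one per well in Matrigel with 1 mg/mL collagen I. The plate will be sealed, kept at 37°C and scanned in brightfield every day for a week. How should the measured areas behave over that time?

Photobleaching is the usual worry with repeated scans, but brightfield doesn't depend on a fluorophore.

I do recognise the arrangement, a knot of normally contractile cells in a small fibrous gel. Such cells can draw their support inward. With living tumour and fibroblast spots, collagen can bring on gel collapse in about five days, probably because the fibroblasts pull on it, and apparent area drops.

That process needs cells that can spend energy, form attachments and generate tension. Mine will have been fixed before they meet the collagen, so they can do none of those things. Their fibroblast content makes no difference.

I expect essentially constant areas, with a little scatter from focusing and segmentation, which is what the test is meant to measure. I'll cast the collagen mixture as planned, scan for seven days and report the variation for each object.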